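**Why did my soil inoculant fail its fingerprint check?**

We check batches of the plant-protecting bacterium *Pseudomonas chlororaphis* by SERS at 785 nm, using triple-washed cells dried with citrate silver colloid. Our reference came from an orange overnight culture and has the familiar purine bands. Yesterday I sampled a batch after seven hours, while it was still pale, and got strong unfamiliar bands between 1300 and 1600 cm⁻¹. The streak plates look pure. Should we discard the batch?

**Best answer:** Spectra like yours probably form as drying damages the cells and spills their contents onto the silver. A metabolite that is normally secreted can then swamp the purines, however well you washed. Its timing need not follow broth colour. In *P. aeruginosa*, pyocyanin can dominate late exponential cells and be insignificant in cells from coloured stationary broth. Your species makes related phenazines, but the evidence is narrow and concerns that other species, so test the idea before discarding anything.

Grow the reference and the batch from the same starting density, then sample early exponential, late exponential and stationary phases. Adjust all samples to optical density 0.3, confirm by plating and dry them identically. Compare full patterns with nucleobases and your strain's phenazines on your colloid.

Also measure blank colloid, medium, filtered final wash and supernatant from an undried cell–colloid mix. Bands seen only after drying cells point to release.

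Do triplicates on three days. If both cultures show the bands at the same phase, fix the harvest phase for future checks.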